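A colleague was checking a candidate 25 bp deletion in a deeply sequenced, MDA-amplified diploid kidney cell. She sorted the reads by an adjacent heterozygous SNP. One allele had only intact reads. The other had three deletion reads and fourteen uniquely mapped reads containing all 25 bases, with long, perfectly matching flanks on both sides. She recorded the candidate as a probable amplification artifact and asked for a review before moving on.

Her decision is sound. A deletion present in the original cell removes those bases from that chromosome copy, so amplification should yield no intact molecules bearing its SNP allele.

A rejection deserves a second look when it rests on a single reference-looking read. Mismapping or faulty clipping can give a real junction read that appearance, especially if it extends only a few bases past the breakpoint. This is why genome-wide screens do well to excuse one such read and control errors through a support cutoff fitted to each cell.

Here, the conflicting reads contain the entire supposedly missing segment and are anchored uniquely on both sides. No clipping mistake could supply those 25 bases, and there are fourteen such reads. Intact molecules of that haplotype are plainly present, and the three deletion reads are best explained by an artifact such as a chimera formed during MDA.

She should leave the candidate rejected, record the counts for both alleles, and continue to the next site. Resequencing the same amplified material would add little, since any chimeric molecules would still be in it.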